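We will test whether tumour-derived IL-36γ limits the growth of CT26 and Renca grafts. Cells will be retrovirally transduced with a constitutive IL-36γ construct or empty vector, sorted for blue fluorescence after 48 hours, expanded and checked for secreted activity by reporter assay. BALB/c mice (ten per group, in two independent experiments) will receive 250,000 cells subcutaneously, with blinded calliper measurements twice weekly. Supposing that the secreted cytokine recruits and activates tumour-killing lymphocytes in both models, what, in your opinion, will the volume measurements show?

Because your cells will make IL-36γ before they enter the mouse, I would consider whether expression could weaken them or hinder engraftment, producing small tumours without lymphocyte killing. That would require a sustained growth defect or a large loss of the inoculum. With a doubling time of roughly three days, even losing half the cells would delay growth by only about one measurement interval. IL-36γ is not generally directly cytotoxic, sorted populations avoid clonal quirks, and a serious growth defect should be apparent during expansion. Any early loss would also add to the immune effect you are supposing, leaving its direction unchanged.

The other possibility is that inflammatory swelling inflates the calliper readings. This could matter while the nodules measure only a few cubic millimetres, but it is unlikely to conceal effective killing once control tumours reach hundreds of cubic millimetres.

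I therefore expect the IL-36γ tumours to grow more slowly and remain smaller than the empty-vector tumours in both CT26 and Renca. The curves may be close for the first week or so, then should separate during the second and third weeks as the lymphocyte response develops. Some grafts may regress or never become palpable, although your premise does not fix the size of the effect or guarantee rejection. Keep those mice in the analysis and report tumour take alongside volume. That result would support your claim that tumour-derived IL-36γ limits graft growth, while treatment of established tumours would be a separate question.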